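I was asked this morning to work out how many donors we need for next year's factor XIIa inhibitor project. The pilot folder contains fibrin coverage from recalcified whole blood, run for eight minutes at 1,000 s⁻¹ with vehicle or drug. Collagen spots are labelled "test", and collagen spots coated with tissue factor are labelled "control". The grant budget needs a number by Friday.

Most people would feed the collagen difference straight into a power calculation, assuming that tissue factor (TF) bypasses factor XIIa. But collagen hardly clots in eight minutes, so I could end up budgeting to detect a sliver above background. Fibrin on immobilised TF can still rely partly on factor XIIa, and the larger absolute effect may be sitting in the "control" column.

I will specify collagen/TF as the primary surface. For each donor I need Δ = vehicle coverage − drug coverage on both spots, with baselines beside it.

Reports from other groups are mixed, so I must check our own coating first. Vehicle fibrin should accumulate mostly from four to eight minutes, and corn trypsin inhibitor, at 40 µg/mL from collection, should reduce it. Otherwise we adjust TF and repeat the pilot.

Then I will take the standard deviation, s, of the collagen/TF differences and choose the smallest worthwhile drop, d. For 80% power at two-sided 5% significance, n ≈ 7.85(s/d)² + 2. I will budget extra because a small pilot estimates s poorly.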